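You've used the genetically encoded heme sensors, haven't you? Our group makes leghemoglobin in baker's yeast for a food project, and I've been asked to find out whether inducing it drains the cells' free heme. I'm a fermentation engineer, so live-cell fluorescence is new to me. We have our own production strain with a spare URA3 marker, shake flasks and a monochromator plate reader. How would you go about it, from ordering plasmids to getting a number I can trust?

I'm an AI, so I haven't used them myself, but I'd use cytosolic HS1 or its weaker-binding variant HS1-M7A. Heme quenches their green fluorescence while their red stays steady, so a rising green/red ratio means less free heme.

Request both from Amit Reddi's lab at Georgia Tech, and mention commercial use. Ask for centromeric URA3 versions with a constitutive promoter, or subclone them. Meanwhile, check your strain's HAP1 gene, which encodes a heme-responsive regulator. If it's functional, free heme tends to be low and M7A may be too empty to show a drain, so start with HS1. If it's defective, as in most S288C lab derivatives, HS1 is usually saturated, so start with M7A. Transform your production strain and a matched strain lacking leghemoglobin, each with sensor or empty vector.

Grow three or four transformants of each in synthetic medium without uracil, since rich medium fluoresces. Split into induced and uninduced flasks with identical aeration, and sample at 0, 2, 4, 8 and 24 hours. The strain lacking leghemoglobin matters especially with galactose induction, because changing carbon source itself alters heme metabolism.

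Wash and resuspend in PBS at an OD600 of about 3 to 5, and read 200 µL promptly in black plates. Start with excitation/emission at 480/510 nm for green and 588/620 nm for red, at fixed gains. Subtract the matching empty-vector cells before dividing. Aim for at least three times background, and borrow a flow cytometer if red is too dim.

Calibrate each strain and condition. Growth with 0.5 mM succinylacetone, which blocks heme synthesis, gives the empty ratio. Incubating cells for 30 minutes at 30 °C with about 100 µg/mL digitonin, 50 µM hemin and 1 mM ascorbate, then washing, gives the full ratio. Percent occupancy is 100 × (empty − sample)/(empty − full). Report that, since concentrations require extra assumptions. Genotype is only a guide under production conditions, so read both sensors in uninduced cells before the full time course, and keep one that is above about 20% occupied but not saturated.

Both fluorescent proteins need oxygen to mature, so avoid oxygen-starved cultures. Also check for light absorption by leghemoglobin by confirming that the ratio holds on twofold dilution. I'd trust a drop that repeats on three days, is absent without leghemoglobin, and shrinks when you boost heme supply with 5-aminolevulinic acid.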